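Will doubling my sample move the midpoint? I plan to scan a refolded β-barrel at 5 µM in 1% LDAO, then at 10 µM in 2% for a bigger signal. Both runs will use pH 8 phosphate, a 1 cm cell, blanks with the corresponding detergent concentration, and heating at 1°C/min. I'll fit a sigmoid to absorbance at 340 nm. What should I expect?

Best answer: Background from the extra detergent is the obvious worry, but your matched blanks take care of that.

Look instead at the fact that you're changing two concentrations at once. When one ingredient promotes a process and another restrains it, doubling both leaves the outcome alone only if their effects happen to balance. Keeping them in proportion doesn't guarantee that.

Here, protein promotes aggregation and LDAO restrains it. Which wins has to be measured, and for a barrel between 0.5% and 2% LDAO it is the detergent, although the evidence rests on one variant. This holds even with micelles already far outnumbering protein, perhaps because still more of them help keep partly unfolded barrels apart. So expect a higher midpoint at 10 µM. If you adopted that recipe midway through a project, everything scanned afterwards could look more resistant to heat.

A matched detergent-to-protein ratio doesn't make scans comparable. To find the size of your shift, run two series. In one, hold LDAO at 1% and take protein from 5 to 25 µM, which should lower the midpoint. In the other, keep your ratio and go from 2.5 µM in 0.5% to 20 µM in 4%, which should raise it, roughly linearly up to 2%. Check folding and oligomers before heating. Then choose one well-folded condition in the linear range, and keep both concentrations and the heating rate fixed for every comparison.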